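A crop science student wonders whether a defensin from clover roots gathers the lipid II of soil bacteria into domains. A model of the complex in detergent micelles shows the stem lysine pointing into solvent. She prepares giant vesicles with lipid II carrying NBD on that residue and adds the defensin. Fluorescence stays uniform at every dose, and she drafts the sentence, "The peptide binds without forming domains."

Her sentence could mistake an effect of the dye for a property of the defensin.

**1. Why does the model not justify her probe?**

Micelles can misrepresent the interface formed in a membrane. A peptide can also hold the stem's backbone while the lysine side chain moves freely. A dye there might prevent binding or assembly and erase the domains entirely.

**2. Which probe should she use?**

Lacking membrane evidence that the stem is free, she should click NBD-alkyne onto lipid II bearing an azide at the far end of its undecaprenyl tail. This preserves the whole headgroup. She should then image vesicles containing about 0.4 mol% probe, with and without defensin.

**3. What would make either outcome convincing?**

She needs agreement from a dye-free method, such as atomic force microscopy of bilayers with 1 mol% native lipid II, alongside bilayers with none. Equal binding to labelled and native lipid would not establish equal assembly. The case for moving the dye rests on one ligand, and tail labels may disturb tail-binding peptides.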